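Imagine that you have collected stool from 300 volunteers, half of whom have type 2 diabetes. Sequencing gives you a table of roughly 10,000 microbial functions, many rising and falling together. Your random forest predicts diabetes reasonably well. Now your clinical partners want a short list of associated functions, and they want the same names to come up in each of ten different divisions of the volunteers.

Your importance metric can decide whether any names remain, since one miss disqualifies a function. SHAP can leave nothing despite good accuracy. So, within each training split, average Gini importance over twenty forests, keep what lies above the sorted curve's knee, and intersect the ten lists. This tends to reproduce better, though labs disagree, so compare both metrics on your own splits. If you prune repeatedly, save every round. Easily separated groups stay separable after informative functions are gone, so a tiny list should send you back to earlier rounds.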